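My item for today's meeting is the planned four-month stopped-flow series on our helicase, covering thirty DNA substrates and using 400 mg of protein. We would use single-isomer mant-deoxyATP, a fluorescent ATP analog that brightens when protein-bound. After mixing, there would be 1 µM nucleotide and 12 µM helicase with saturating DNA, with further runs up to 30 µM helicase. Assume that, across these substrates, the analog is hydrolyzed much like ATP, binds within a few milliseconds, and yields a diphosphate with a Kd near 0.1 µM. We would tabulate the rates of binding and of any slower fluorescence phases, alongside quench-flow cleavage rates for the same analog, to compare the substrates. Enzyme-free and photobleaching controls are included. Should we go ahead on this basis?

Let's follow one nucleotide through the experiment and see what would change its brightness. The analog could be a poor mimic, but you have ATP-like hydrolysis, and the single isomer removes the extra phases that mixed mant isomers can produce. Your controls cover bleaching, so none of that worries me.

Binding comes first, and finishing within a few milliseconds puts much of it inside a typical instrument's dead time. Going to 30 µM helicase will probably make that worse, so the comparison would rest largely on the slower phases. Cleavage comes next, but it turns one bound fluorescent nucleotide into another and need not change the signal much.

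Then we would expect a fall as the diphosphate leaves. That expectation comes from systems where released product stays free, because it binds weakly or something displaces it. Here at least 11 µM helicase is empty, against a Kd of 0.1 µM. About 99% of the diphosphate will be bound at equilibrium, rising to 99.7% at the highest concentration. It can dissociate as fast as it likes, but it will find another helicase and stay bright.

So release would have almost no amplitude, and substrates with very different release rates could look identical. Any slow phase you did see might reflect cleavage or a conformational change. But aren't those the steps you want to compare? You haven't proposed measuring release, and a fall in fluorescence would get in your way. If the diphosphate went free promptly after cleavage, its dimming could run at the same rate as a small conformational rise and hide it. Your helicase is 120 to 300 times above the product's Kd, so there is almost no such fall on any of these substrates. The slower phases should give a clean view of what happens while nucleotide is bound.

Quench-flow then supplies the right comparison, because it uses the same analog. A fluorescence phase that outruns cleavage suggests an earlier rearrangement, and matching rates suggest that both are limited by the same step. Where you see no slow phase, you still have the cleavage rate to tabulate.

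As for the fast binding, I would take its rate mainly from the 12 µM runs and list anything lost in the dead time as a lower limit. Having it finish early makes the later phases easier to fit, and your runs up to 30 µM will show whether those depend on concentration.

So yes, go ahead with the thirty substrates as planned. I can't say how much the DNAs will differ, but the analog, concentrations and controls are well suited to finding out.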